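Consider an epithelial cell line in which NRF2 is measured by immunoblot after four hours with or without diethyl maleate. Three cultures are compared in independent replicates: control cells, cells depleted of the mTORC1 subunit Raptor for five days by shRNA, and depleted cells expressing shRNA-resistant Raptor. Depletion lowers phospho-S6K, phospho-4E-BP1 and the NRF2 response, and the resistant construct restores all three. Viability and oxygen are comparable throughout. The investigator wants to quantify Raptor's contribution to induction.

Dismissing this result as an inhibitor artifact would discard sound evidence. That concern arises when a claim rests on PP242, which can suppress NRF2 induction in HEK293T cells where Torin1, rapamycin and starvation do not. Such a block is probably off-target, however persuasive NRF2's short half-life makes an mTORC1 explanation seem. Support for that pattern is limited and inconsistent across laboratories, so PP242 users should check it against Torin1 at matched mTOR inhibition.

Here, no kinase inhibitor was used. The perturbation is genetic, and the rescue addresses unintended effects of the shRNA. The ordinary analysis therefore applies.

Divide each NRF2 signal by its loading control. Within each culture and replicate, subtract the value without diethyl maleate from the value with it. Compare these increments directly between depleted and control cells, and between rescued and depleted cells, treating replicate as a blocking factor. Report the differences with confidence intervals.

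The appropriate conclusion is that sustained Raptor loss impairs NRF2 induction in this line, supporting a role for mTORC1. Work on the mechanism can proceed.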